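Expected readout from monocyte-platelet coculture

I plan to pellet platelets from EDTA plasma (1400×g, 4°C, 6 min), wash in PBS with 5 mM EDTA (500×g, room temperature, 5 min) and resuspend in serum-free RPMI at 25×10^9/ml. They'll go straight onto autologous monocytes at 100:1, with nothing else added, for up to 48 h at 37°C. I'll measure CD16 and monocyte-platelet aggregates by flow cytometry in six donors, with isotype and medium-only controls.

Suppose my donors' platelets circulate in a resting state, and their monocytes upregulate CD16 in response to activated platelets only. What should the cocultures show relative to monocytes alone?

If the platelets stayed at rest, CD16 should match the medium-only control. The question is whether they will still be resting when they reach the monocytes, and with this preparation that is unlikely.

Chilling promotes platelet shape change and primes activation. Pelleting at 1400×g presses the cells together, and two rounds of resuspension add shear. The final stock is roughly a hundred times their concentration in blood, so any released ADP and thromboxane can readily stimulate neighbours. EDTA limits aggregation, but does not reliably prevent granule release, and RPMI restores calcium. There is no prostacyclin, PGE1, apyrase or recovery period to restrain the response.

Even partial activation would matter. At 100:1, activation of just 10% supplies ten activated platelets per monocyte, able to bind through P-selectin and release mediators such as TGF-β. Neither the isotype nor the medium-only control would reveal where that activation came from.

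To test resting platelets, prepare them gently at room temperature in ACD with PGE1 and apyrase, and keep the stock more dilute. Compare CD62P in fresh blood and after washing, and include a deliberately activated arm.

As planned, **the cocultures will probably show higher CD16 and more monocyte-platelet aggregates than monocytes alone**, because handling has activated the platelets despite the absence of an added agonist.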